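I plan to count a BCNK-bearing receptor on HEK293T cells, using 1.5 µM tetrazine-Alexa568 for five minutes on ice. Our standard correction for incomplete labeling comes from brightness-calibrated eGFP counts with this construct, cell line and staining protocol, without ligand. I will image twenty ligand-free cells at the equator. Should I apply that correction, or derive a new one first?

Apply some scrutiny to any inherited number, since it carries the properties of whatever it was measured on. It misleads when those properties change. Solution rate constants, for instance, can promise half to complete labeling where live cells give a short burst, a slow rise and only about 20%. Labs differ on this, so the fraction needs checking in each system.

Your correction is that check. It comes from the same site, cells, dye and ligand state, so nothing is being carried into a different setting. Stain as planned, convert photon counts to dye molecules using the calibrated brightness, and divide by your established labeled fraction.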